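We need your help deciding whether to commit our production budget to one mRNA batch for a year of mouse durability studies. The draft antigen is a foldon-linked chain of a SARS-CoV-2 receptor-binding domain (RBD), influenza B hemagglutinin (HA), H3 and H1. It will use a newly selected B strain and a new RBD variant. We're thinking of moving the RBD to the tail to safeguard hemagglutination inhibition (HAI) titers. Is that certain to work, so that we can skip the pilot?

Move the RBD to the tail, and run a small pilot before paying for the batch. No, success isn't certain with your components.

Leaving an RBD in front can lower both B and H3 titers in mice despite foldons and long linkers. You could then spend a year following responses that were weak from the outset. B–H3–H1–RBD avoids those losses with one Victoria strain and one RBD, but you are using new versions of both.

Make a small lot with B HA directly after the signal peptide, using T4 foldons and long glycine-rich linkers. Give 12 µg in lipid nanoparticles on days 0 and 21, alongside 6 µg of the matching HA-only fusion in a control group. On day 35, assess all three HAI responses and RBD-binding IgG. An expression check cannot stand in for these.

If the fusion falls short, try 6 µg of HA-fusion mRNA mixed with 6 µg of mRNA encoding two linked RBDs. Release the budget only when a design gives adequate RBD antibodies and excludes a meaningful HAI drop for every strain.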